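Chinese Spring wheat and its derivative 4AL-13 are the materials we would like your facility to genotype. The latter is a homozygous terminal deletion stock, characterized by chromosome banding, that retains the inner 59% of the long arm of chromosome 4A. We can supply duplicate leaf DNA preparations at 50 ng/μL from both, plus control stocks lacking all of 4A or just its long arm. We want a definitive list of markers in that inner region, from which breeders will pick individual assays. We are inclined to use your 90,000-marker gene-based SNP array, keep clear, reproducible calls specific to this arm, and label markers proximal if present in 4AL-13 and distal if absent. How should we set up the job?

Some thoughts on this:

Because wheat is hexaploid, related copies on other chromosomes can supply signal even when the 4A copy is gone. Your control stocks deal with that, since a useful marker must change when the long arm is missing, and duplicates take care of sporadic failures. The ancient rearrangements of 4A are no obstacle either, as both lines share them and your controls test arm membership directly.

That leaves the step from presence or absence to position, which assumes that 4AL-13 has lost one terminal piece and nothing else. These deletion stocks were produced using a gametocidal chromosome from Aegilops, which can break chromosomes in several places at once. Banding can miss losses of many megabases, so an apparently simple terminal deletion may conceal an internal deletion or rearrangement.

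Consider a marker within such an internal gap. It would be present in Chinese Spring, absent from both controls and reproducibly absent from 4AL-13. It would pass every filter and be labelled distal despite lying in your inner region. Conversely, a retained distal fragment would be labelled proximal. Replication cannot expose either mistake, because both preparations contain the same chromosome. Independent positions can, since a simple terminal deletion gives exactly one switch from present to absent along the arm. I cannot say that your stock is complex, but the risk is credible enough to matter for a definitive list, especially when a breeder may rely on a single assay.

We should run the array with your duplicates and controls, adding one step before assigning labels, which is to order the arm-specific markers on the Chinese Spring reference genome. If there is one clean transition, your rule stands. If there are additional blocks, classify those markers by reference position and flag the disagreement, leaving any with ambiguous placement off the breeders' list. I am confident this will give you a sounder list, and it needs no extra DNA.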